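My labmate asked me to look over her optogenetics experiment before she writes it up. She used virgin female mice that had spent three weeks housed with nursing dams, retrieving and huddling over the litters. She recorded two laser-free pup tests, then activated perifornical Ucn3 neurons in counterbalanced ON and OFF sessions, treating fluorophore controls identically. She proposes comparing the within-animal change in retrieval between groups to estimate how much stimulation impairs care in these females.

Her design is sound. Starting without stimulation is risky when females have never met pups, because that first encounter can establish parenting that stimulation no longer overrides. Her mice had already cared for litters for three weeks, so the baselines cost her nothing, and there was no reason to stimulate first. She should proceed with the group-by-light comparison, accounting for session order and repeated measurements, and keep non-retrievers with censored latencies. The resulting estimate describes pup-experienced females, and her write-up should identify them that way.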